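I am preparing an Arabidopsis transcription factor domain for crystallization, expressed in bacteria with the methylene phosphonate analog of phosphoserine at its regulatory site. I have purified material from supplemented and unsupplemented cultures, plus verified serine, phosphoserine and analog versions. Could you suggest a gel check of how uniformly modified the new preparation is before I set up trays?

Use a brief Phos-tag run and look high on the gel. Acidity arguments put the analog between your other two versions, yet it can trail both by a wide margin. Waiting for those two to part risks diffusing the band you need. Stop as soon as the verified analog forms a sharp, separate band, with serine and phosphoserine still together. Blot everything, then divide the matching, supplement-dependent upper signal by the total of upper and lower. This behavior has had little testing across proteins, so let your verified samples decide.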